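When a tissue remodels, newly abundant cells need not be the dividing ones, even if both share a marker. In mouse interscapular brown fat after four days at 6 °C, lipid-handling and interferon-responsive macrophages appear while resident macrophages decline. Yet immune proliferation transcripts lie mostly in monocyte-derived and conventional type 1 dendritic cells, not in the new macrophages. The monocyte-derived dendritic cells also expand and express Adgre1, the gene for the usual macrophage marker F4/80. Cold can raise proliferation in an F4/80+ flow cytometry gate, but that rise, even alongside new macrophages, does not show that macrophages divide.

Monocyte-derived dendritic cells are the likely source of most of that signal, although it isn't established that they carry enough surface F4/80 to enter the gate. Cycling macrophages or their precursors could instead be responsible, if single-cell sequencing misses them or groups them with dendritic cells. Either way, identify the cycling cells before asking where they came from. Isotype controls cannot reveal real staining of an unintended cell type, and monocyte fate mapping alone cannot settle identity, because monocytes produce both types.

1. Assign identity with more than F4/80. Single-cell RNA sequencing is a workable way. Distinguish monocyte-derived dendritic cells (Cd209a) and type 1 dendritic cells (high Irf8, Naaa) from resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Then overlay Adgre1 with the proliferation transcripts Birc5 and Mki67, and attribute cycling to the clusters that carry the proliferation transcripts.

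2. If you use flow cytometry, compare the fraction positive for the proliferation marker Ki67 in the whole F4/80+ gate with that in its macrophage subset, within the same samples. Try CD64+ MerTK+ CD209a− as a starting definition of that subset, and adjust it as needed. Much lower labelling in the subset means that other cells inflate the pooled figure.

3. If F4/80 was the only identity marker, report both cycling and counts as belonging to "F4/80+ myeloid cells". Do not offer that cycling as the explanation for macrophage expansion.

This pattern is known in young adult male C57BL/6J mice at that cold time point, and it isn't established for other durations, fat depots or tissues. The pooled gate is fine when your claim concerns only F4/80+ cells as a group. By default, in mouse brown fat after about four days of cold, expect dendritic cells to supply most immune proliferation, and claim macrophage division only when the cycling cells have been identified as macrophages.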